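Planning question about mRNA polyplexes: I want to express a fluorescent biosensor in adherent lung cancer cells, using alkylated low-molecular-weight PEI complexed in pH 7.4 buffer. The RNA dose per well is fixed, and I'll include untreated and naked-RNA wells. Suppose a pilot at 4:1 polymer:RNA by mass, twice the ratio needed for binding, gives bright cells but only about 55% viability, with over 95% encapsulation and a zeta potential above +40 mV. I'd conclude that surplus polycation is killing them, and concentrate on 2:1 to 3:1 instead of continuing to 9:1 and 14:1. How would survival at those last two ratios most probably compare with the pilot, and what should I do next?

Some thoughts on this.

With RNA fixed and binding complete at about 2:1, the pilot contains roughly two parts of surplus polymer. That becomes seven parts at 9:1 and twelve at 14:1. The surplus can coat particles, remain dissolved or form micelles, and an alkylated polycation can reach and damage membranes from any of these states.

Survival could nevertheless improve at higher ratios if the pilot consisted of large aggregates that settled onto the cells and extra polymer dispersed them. Does anything in the pilot exclude that? Encapsulation shows that the RNA is bound, and zeta potential describes the surface, but neither measures size. Heavy deposition would also explain why the cells are both bright and dying.

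The numbers alone cannot decide it, so here I rely on what has been observed experimentally with such polymers. At pH 7.4 and about twice the binding ratio, alkylated PEI can form micron-sized aggregates even above +40 mV with almost all the RNA encapsulated. Considerably more polymer disperses them, improving viability while lowering expression. Settling is the suggested cause, and the evidence is limited, but your conditions match closely.

This makes 2:1 to 3:1 a poor remedy. It removes polymer from a mixture that probably already has too little to stay dispersed. You could get the same aggregates and deaths, then wrongly decide that the carrier is unusable.

Survival at 9:1 and 14:1 will most probably exceed the pilot's, with dimmer cells. Run both beside 4:1 and measure each diameter by light scattering after the real complexation time. Include 4:1 mixed at about pH 5.4, since smaller particles and better survival at the same composition would point to aggregation. Take forward the dispersed preparation that leaves healthy cells with a readable biosensor response.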